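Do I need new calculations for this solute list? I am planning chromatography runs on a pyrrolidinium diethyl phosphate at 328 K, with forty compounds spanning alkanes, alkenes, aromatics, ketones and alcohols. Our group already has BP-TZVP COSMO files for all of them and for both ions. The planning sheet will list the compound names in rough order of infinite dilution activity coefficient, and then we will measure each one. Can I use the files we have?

Most people would load the existing files and sort the output, and that is the right thing to do here.

The choice of level becomes a concern when someone will use the sizes of the coefficients, for example to calculate a solubility. For hydrocarbons in diethyl phosphate liquids, inexpensive BP-SVP-AM1 generally lands nearest, though below experiment. BP-TZVP lands further below, and BP-TZVPD-FINE puts alkanes around ten times too high despite being best for alcohols, ketones and ethers. Such work calls for comparing all three, family by family.

Your sheet only orders a diverse set of compounds. The differences across that set are so large that all three levels preserve the broad sequence, so recalculating would gain you little.

Select the BP-TZVP parametrization to match your files, calculate γ∞ at 328 K, and sort. Converting to the ion-pair basis scales every value equally and leaves the order alone. Experience elsewhere is mixed, so check the sequence as your measurements arrive, and allow for close neighbors swapping places.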